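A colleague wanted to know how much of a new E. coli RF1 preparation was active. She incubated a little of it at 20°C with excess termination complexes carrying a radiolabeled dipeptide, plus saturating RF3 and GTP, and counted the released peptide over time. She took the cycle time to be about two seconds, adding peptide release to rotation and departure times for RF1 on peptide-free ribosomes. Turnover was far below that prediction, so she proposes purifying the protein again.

The preparation may be fine, because the assumed cycle is roughly ten times too short. Each turnover in this assay uses a fresh ribosome, which holds RF1 through a slow activation step before rotating. Ribosomes that rebind RF1 are past that step, so their timings omit it. Adding half a second for peptide release does not restore it, and saturating RF3 cannot bypass it.

Before repurifying, she should do three things.

1. Determine active RF1 independently, for example from the single-round burst of peptide release without RF3. Confirm that this release is fast.
2. Calculate cycle time as the amount of active RF1 divided by the initial turnover rate with saturating RF3, excluding any burst. About 25 s is normal at 20°C.
3. Compare that with binding-to-rotation time measured on complexes that start with peptidyl-tRNA. It should be similar, near 30 s.

Repeating turnover at 30°C is a cheap additional check, since activation then lasts less than a second. These expectations rest on short peptides and a single stop codon, so they should not serve as calibration constants.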